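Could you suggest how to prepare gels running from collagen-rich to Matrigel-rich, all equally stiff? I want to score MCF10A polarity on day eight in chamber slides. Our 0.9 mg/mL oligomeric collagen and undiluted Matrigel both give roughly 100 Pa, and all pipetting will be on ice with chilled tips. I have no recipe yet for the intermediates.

Premature gelling is what most people fear, but your cold handling covers that. The harder matter is fitting two networks into one volume. Simply combining them thins both, and each loses rigidity more steeply than it loses protein. Halving your collagen alone cuts its modulus roughly four- to eightfold, so polarity changes in the middle gels could reflect softness that you'd read as composition.

Mixed by volume, these stocks should hold their stiffness at 25% Matrigel and be softer than either parent at 50–75%, although that pattern has had little testing. Dilution and reduced fibril connectivity probably outweigh any benefit from filled pores.

I'd therefore keep final collagen at 0.9 mg/mL in every blend. Use one quarter volume of a stock that is 3.6 mg/mL after neutralisation, add 25, 50 or 75% Matrigel, and make up any remainder with buffer. This could stiffen the gels, so measure triplicates at 1 Hz and 1% strain, after 30 minutes at 37 °C, before calling them matched.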